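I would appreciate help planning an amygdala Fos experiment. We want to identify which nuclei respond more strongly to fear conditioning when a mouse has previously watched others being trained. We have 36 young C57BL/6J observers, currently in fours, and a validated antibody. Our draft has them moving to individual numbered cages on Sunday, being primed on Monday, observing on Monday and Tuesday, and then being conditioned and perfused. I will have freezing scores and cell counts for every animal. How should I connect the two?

Change Sunday's move first. Your Fos comparison depends on observation having strengthened conditioning, and housing C57BL/6J observers alone from the preceding day can weaken their acquisition. You might then dismiss a nucleus because the behavior you meant to map was blunted, and no analysis of the tissue could repair that.

1. Number the mice by ear mark. Keep the present groups stable for two to four weeks, separate from demonstrators, and give each intact group a clean cage on Sunday.
2. Assign observers to paired, unpaired or tone-only demonstrations, with identical housing and handling. Pilot the conditioning shock so that freezing stays below ceiling.
3. On Monday, prime each observer with five minutes in the chamber and one unsignaled shock of 0.5 mA for two seconds.
4. For paired demonstrations, let it watch two mice receive ten 30-second tones ending in shock, one every 120 seconds. Keep waiting animals outside the room.
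5. Return every observer to its own cagemates overnight, and repeat the observation on Tuesday.
6. Hold each mouse alone in a clean cage for about 15 minutes, then give five tones and five pairings. Perfuse at a fixed delay, such as 90 minutes.
7. Compute freezing as 100 × seconds immobile ÷ seconds scored, using 30 seconds for tones alone and 28 for pairings. Trials 1–6 reflect social learning, and trials 7–10 reflect direct acquisition.
8. Confirm the behavioral boost, then compare blinded Fos counts across conditions, accounting for cage and multiple comparisons. Regress counts on freezing in trials 7–10 with condition in the model.

Support for the housing effect is limited, and isolation may affect conditioning generally. If that distinction matters to your interpretation, run a behavioral pilot with observers and controls in both kinds of housing and test the interaction.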